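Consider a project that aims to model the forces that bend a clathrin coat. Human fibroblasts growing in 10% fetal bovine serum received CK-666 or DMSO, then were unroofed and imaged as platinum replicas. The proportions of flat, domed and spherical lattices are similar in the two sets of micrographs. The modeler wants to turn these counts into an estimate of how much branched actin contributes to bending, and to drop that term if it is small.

First score the fraction of lattices touching branched actin in both groups. Controls should retain these networks, and most treated lattices should lack them, although unbranched filaments will persist. Abundant branched actin survives CK-666 in 2–10% serum, so similar shapes may simply mean that both groups still had it. A model fitted to such counts would understate the contribution of Arp2/3.

If branches remain common, keep the term and repeat the experiment. Hold attached cells in DMEM with 0.1% serum for about 18 hours. Then give 200 µM CK-666 for 4 hours in L-15 with 0.1% serum, at 37°C without added CO₂. Prepare an identically starved group with 0.2% DMSO, and leave a third in 10% serum. Score branches again in the new replicas before classifying shapes.

Base the model on the difference between the two starved groups, because low serum itself makes flat lattices somewhat larger and more frequent. The evidence for the serum effect is qualitative, so it supplies no correction factor for the original counts.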